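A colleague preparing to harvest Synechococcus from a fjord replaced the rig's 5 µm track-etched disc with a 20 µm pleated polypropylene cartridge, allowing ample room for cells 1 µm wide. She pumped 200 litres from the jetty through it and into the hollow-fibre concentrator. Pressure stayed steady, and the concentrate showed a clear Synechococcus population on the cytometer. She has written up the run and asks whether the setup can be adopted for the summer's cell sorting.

Review: The run shows that water flows and some cells arrive, but it does not show what fraction arrives. Polypropylene fibres retain cells far below the cartridge's rating, despite the pleats. Somewhere between a third and a half could be missing with no warning from the pressure gauge.

The most useful change is to try the same design at 35 µm, which can bring recovery up to the level of the old disc. Since this is not an established threshold for all cartridges, verify it before stocking up.

Prepare a dilute culture in seawater medium and process replicate batches at field flow through the full rig, using each cartridge and the disc in turn. Count feed and concentrate, multiply each concentration by its volume, and divide the concentrate total by the feed total. Adopt a cartridge whose recovery divided by the disc's is near one, moving coarser if neither qualifies. Then recheck with 200 litres of fjord water, as trapped material may affect passage. Expect more large plankton to exclude during sorting.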